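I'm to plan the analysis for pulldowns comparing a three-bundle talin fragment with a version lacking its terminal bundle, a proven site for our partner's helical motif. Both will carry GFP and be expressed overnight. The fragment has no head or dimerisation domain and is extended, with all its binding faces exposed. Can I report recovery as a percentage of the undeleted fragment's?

A percentage invites me to read the intact version as full activity, which fails if one region conceals another. Full-length talin can recover more partner after losing a real site, possibly because its closed shape hides others.

For that to happen, something must be hidden to begin with. My fragment's sites are already accessible, and it lacks the dimerisation domain that might bring in endogenous talin. I expect reduced or unchanged recovery.

I'll use the ordinary analysis. For each of three experiments, I'll subtract tag-only background, divide by captured bait and set the undeleted fragment to 100%. Any binding left I'll attribute to the remaining bundles.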